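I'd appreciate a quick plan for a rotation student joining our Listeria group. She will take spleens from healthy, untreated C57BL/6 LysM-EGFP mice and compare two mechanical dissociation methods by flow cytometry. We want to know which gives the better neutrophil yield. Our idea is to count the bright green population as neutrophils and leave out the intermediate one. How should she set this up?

Your gate is suitable. Brightness stops distinguishing splenic neutrophils from monocytes during established systemic Listeria infection, and EGFP-only counts must then go under the name myelomonocytic cells. Her animals are uninfected, so the usual pattern of bright neutrophils and intermediate monocytes applies.

1. Have her halve each spleen, weigh the pieces and assign one to each method at random, so that every mouse serves as its own control.
2. She should process both halves with the same buffer, filter and timing, then add a viability dye and counting beads.
3. On the cytometer, she should keep the brightest cells on scale and leave the settings alone between tubes.
4. After selecting live single cells, she can place one gate around the EGFP-bright population and apply it throughout.
5. She should convert events to cell numbers using the beads, divide by tissue weight and compare the paired halves.

Report the yields as neutrophils per milligram, and adopt whichever method consistently recovers more live ones.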